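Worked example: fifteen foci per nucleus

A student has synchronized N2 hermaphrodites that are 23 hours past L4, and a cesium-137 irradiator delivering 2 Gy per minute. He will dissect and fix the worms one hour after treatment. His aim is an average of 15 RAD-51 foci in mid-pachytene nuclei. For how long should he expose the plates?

He should try seven minutes, because (15 − 5) / 0.7 is about 14 Gy. Here 5 is the baseline and 0.7 is the gain per Gy, reflecting typical counts of 12 foci at 10 Gy and 25 at 30 Gy. Conventional break yields promise triple that gain and would make his exposure much too short. A generous half hour is also unwise, since 60 Gy redistributes foci along the chromosomes. Because laboratories do not all agree, he should count foci at 0, 10, 20 and 30 Gy and interpolate his own setting.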